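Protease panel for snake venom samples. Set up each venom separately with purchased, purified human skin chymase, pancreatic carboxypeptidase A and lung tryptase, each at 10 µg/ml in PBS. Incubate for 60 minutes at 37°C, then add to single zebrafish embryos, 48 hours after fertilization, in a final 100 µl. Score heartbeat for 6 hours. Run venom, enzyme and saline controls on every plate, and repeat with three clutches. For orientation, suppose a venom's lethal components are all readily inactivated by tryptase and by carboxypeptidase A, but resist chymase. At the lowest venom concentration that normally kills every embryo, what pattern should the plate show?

I'll follow the lethal components from tube to embryo. They spend an hour with enzyme, and then everything, including fragments, goes into the well. Given that cleavage readily inactivates them, and that I start at the lowest fully lethal dose, even incomplete digestion should bring them below the killing range. Venom alone needs the same incubation and final dilution, so that losses to plastic or self-digestion are shared.

Could a purchased enzyme be inactive? Dead chymase would change nothing here, because these toxins resist it anyway. Dead carboxypeptidase A would hide a rescue, but it is a robust enzyme, and PBS contains no strong chelator to strip its zinc, so near-total failure is unlikely. Tryptase is more fragile because its tetramer decays in physiological salt without heparin, but commercial preparations are commonly stabilized. A quick substrate assay would verify all three if an unexpected negative appeared.

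I expect heartbeats to stop in all or nearly all embryos given venom alone or venom plus chymase, and to continue through six hours in most or all given venom treated with tryptase or carboxypeptidase A. Saline and enzyme-only embryos should survive.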